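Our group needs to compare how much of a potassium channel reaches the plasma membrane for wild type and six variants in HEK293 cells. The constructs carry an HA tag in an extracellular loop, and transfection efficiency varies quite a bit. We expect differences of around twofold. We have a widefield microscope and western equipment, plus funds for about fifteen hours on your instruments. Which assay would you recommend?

I'd use flow cytometry for surface and total HA, since measuring both per cell corrects for variable transfection and readily resolves twofold differences.

Lift cells with EDTA, since trypsin can cleave the loop. Stain with saturating Alexa Fluor 647 anti-HA and a fixable viability dye for 30 minutes on ice. Wash, fix, permeabilize, then stain with an antibody to a cytoplasmic channel epitope. Failing that, Alexa Fluor 488 anti-HA reports the remaining internal pool.

Compare median surface signal at matched expression, normalized to wild type, with untransfected and single-color controls. Four independent transfections should take about eight instrument hours.

If flow isn't available, use surface biotinylation and westerns, though twofold differences will be harder to resolve.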